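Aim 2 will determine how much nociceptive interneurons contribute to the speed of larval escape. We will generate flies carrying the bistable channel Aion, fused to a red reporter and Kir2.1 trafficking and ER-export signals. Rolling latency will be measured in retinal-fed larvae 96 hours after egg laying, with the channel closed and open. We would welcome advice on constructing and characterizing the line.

Comments on Aim 2: The draft specifies a protein designed to reach the cell surface efficiently, but leaves its quantity open. Quantity matters because a reversible inhibitor, supplied too generously, can become a partial permanent one. Residual activity in the off state might be responsible, or the burden of the protein itself, and neither explanation is established.

If you default to 20xUAS, this version of Aion can compromise escape behavior in your nominally closed condition. Opening it may delay rolling further, which would look like success, but the measured delay would miss whatever function had already been lost.

I suggest specifying 5xUAS pUAST-attB, since five copies suffice for Aion in these interneurons. Present this as a choice for this protein. Were you to substitute KCR1, you should begin with its validated 20xUAS lines, as 5xUAS is untested there.

Make the first milestone a normal latency in retinal-fed, never-illuminated larvae, judged against driver-only and effector-only animals. State that a discrepancy will prompt exclusion of stray light, a retest after 595 nm closing light and, failing those, reduced expression. Add UAS copies only if inhibition stays weak despite sufficient retinal and light, keeping the landing site constant and repeating the baseline test.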